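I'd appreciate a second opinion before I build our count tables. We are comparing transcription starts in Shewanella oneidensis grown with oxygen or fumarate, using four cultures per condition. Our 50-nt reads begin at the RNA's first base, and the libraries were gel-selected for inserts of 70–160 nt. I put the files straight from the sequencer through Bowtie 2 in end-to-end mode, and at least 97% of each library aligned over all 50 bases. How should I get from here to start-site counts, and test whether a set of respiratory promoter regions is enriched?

Keep your existing alignments and count their 5′ ends in the usual way.

Extra recovery work is needed when short inserts get past the gel and their reads continue into the 3′ adapter. As much as half a library can then fail to align, with the losses concentrated at loci that make short products. The remedy in that case is to trim or match progressively shorter prefixes, and to count each insert length separately. But at least 97% of your unaltered reads align over their entire length, which rules out a large hidden population of that kind. You can proceed as follows.

1. Extract the genomic position of each read's first sequenced base. This is the leftmost aligned coordinate on the forward strand and the rightmost on the reverse strand.
2. Sum those positions by strand for each culture. If a read has n equally good locations, add 1/n at each. Bowtie 2 reports only one location by default, so request the alternatives for those reads.
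3. Make a second table from uniquely mapped reads, which will show whether any conclusion depends on repeated sequence.
4. Inspect several known start sites. Sharp peaks at the expected positions confirm that you have handled strands and coordinates correctly.
5. Calculate enrichment in each library as (reads starting in your regions / all mapped reads) / (total region length / genome length). Merge overlapping regions first so that no base is counted twice. Uniform coverage gives a value of 1.
6. Repeat that calculation for non-promoter control regions and with the unique-only table. Include unrelated promoters too, since a start-site library should be enriched at promoters generally.
7. Compare oxygen with fumarate using your usual count-based differential analysis on the unique counts, normalizing between libraries and keeping the four cultures per condition as separate replicates.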